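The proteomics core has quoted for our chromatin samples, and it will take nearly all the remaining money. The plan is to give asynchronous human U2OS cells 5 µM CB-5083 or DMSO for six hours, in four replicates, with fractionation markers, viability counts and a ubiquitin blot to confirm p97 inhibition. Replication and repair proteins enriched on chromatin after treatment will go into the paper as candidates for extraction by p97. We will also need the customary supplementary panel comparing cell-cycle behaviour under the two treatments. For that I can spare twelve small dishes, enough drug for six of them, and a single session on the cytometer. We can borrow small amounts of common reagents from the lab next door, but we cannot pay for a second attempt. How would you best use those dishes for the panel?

Six hours is only about a quarter of a U2OS cycle, so cells that stopped where they stood could give nearly the same DNA histogram as cells that kept moving. Six pairs stained for DNA alone could therefore look reassuring while hiding something important. Stalled forks recruit replication and repair proteins, which would then appear on your list whether or not p97 normally extracts them.

An EdU pulse at harvest shows how many cells are replicating and how briskly. It says less about where the cells that began in S phase have ended up. Under DMSO, many should reach G2 and unload their replisomes, and a few may divide. Under CB-5083, they might linger in S, or finish replication with those proteins still attached. The second outcome fits failed extraction much better, and labelling cells before treatment helps tell the two apart.

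Your viability counts, fractionation markers and ubiquitin blot already cover gross toxicity, poor separation and inactive drug, so none of those needs a dish. Prelabelling could itself disturb the cells, because EdU stays in their DNA, but I expect little effect from a brief pulse over six hours, and the controls share it. A likelier distortion is that rounded mitotic cells leave with the discarded medium, and do so unequally between treatments.

I would run three independent sets of four dishes, each containing two DMSO and drug pairs, at the density used for proteomics. Give one pair 10 µM EdU for the last 30 minutes of treatment. Give the other the same pulse just before treatment, wash it out with warm medium, and harvest six hours later. Pool each dish's final medium and rinse with its trypsinised cells. Fix them as you go, then stain all twelve together with borrowed click reagents and a DNA dye for your single session.

Report phase fractions and EdU intensity from the late pulse, and the DNA content reached by labelled cells from the early one. I am fairly confident that three replicates will reveal a substantial slowdown, though they may miss a subtle one.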